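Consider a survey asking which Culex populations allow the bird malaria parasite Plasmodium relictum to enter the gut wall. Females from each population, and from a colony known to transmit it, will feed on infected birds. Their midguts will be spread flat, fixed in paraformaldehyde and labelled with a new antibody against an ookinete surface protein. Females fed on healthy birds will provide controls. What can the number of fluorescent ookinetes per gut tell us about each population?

A fluorescent ookinete requires two events: the parasite enters the tissue, and the stain reveals it there. A blank gut therefore means either no entry or no detection. Uninfected controls lack parasites, so they cannot separate the two.

Detection really can fail. The antibody 32F71 misses P. falciparum ookinetes in paraformaldehyde-fixed sheets, even in heavy infections. That finding is narrow and unexplained, and whether your antibody behaves similarly is unknown.

To isolate detection, you need guts in which entry is assured. Oocysts supply that assurance, since they arise from ookinetes that crossed the epithelium. So split an infected cohort of the transmitting colony. Stain some by your exact protocol during invasion, beside uninfected guts, and keep the others until oocysts develop, following this parasite's timetable.

Ookinetes stained within the epithelium, with blank controls, show that detection works. Blank sheets with abundant oocysts show that it fails. If both are blank, nothing was tested, so feed again.

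Until the antibody passes, compare populations using complete Giemsa-stained serial sections, tracing parasites between sections and counting each one inside the epithelium once.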